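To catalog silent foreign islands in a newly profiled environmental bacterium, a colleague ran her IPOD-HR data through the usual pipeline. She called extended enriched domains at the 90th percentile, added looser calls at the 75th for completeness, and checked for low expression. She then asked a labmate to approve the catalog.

The catalog is not ready, because both thresholds look upward and a silencer can make its DNA scarce at the interphase. Low expression does not settle the matter: *Vibrio cholerae* has silent domains of both signs, yet the negative ones are the AT-rich class associated with H-NS.

She should negate her scores, recompute the percentiles and call a separate set. Those domains must also be depleted against input without polymerase subtraction, which can hollow out active genes. Her silencer's sign remains unknown until she checks established targets or binding data.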